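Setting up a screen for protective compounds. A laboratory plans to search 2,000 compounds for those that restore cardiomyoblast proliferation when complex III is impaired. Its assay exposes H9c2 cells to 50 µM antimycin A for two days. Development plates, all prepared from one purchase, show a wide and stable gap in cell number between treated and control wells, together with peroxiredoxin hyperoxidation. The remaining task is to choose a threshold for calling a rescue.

Confirm the gap with roughly three antimycin lots from at least two sources before setting any threshold. Plate them together with vehicle, compare cell gains separately, and check that oxygen consumption remains suppressed. This natural mixture can arrest H9c2 cells in one lot yet spare them in another, despite comparable hyperoxidation. A stable assay at a saturating dose could therefore select compounds that merely counter one purchase's peculiarity. The odds of this are poorly known. Set the threshold if the lots concur, but redesign the assay if any allows growth while respiration stays blocked.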